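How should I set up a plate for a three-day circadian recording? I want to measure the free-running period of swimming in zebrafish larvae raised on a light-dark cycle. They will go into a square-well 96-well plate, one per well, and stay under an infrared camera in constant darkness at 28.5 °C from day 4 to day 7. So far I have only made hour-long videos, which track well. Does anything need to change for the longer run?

Most people would leave the wells open and top them up daily, but salts then concentrate and are abruptly diluted, and each visit disturbs the fish. Instead, fill the wells to the rim with embryo medium, dry the rims, and press on optical qPCR film. Leave it sealed throughout. Exclude wells with bubbles, which can confuse tracking, and load spare larvae to compensate. Despite the worry about oxygen, larvae this age show no evident harm. Their behavior reportedly holds up better, though this is unquantified, so check that controls stay rhythmic.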